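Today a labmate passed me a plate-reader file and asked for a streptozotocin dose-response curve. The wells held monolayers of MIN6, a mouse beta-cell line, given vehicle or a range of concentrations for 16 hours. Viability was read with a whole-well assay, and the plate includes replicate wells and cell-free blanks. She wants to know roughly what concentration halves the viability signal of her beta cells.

With intact islets I would hesitate, because slightly too much streptozotocin kills non-beta cells as well, and a pooled signal cannot say which population died. I would then need separate survival counts for each type.

These wells contain only a beta-cell line, though, so there is no second population to confuse the reading. The whole-well assay answers her question. I will subtract the blanks, divide by the vehicle mean, fit viability against log concentration, and report the concentration giving half the control signal, with its uncertainty, for this line at 16 hours.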